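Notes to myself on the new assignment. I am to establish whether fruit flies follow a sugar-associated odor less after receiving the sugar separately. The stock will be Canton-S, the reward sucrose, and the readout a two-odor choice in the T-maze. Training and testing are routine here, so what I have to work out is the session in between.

My biggest decision is where they eat. Reusing the training tubes would look tidy, but hungry Canton-S fed there go on approaching the odor. Fed in a housing-type agar vial, they approach less, and sometimes show no preference at all. I don't know which property of the vial counts, so I'll copy the whole arrangement.

That means 25 ml vials, 3 ml of 1% agar, and a filter-paper lining coated with dried sucrose. Controls get uncoated paper. I mustn't add a scent, since a novel odor protects the preference.

I'll starve for 16–20 hours and train at 23°C and 60% humidity. Three hours later, both treatments get five minutes in their vials, side by side, then go back on plain agar until the test at hour six.

My score will be (rewarded side − other side)/total, averaged over two groups with the odor roles swapped. I want ten such averages per treatment, and I'll describe any fall as weaker expression of the memory. My first task is to pour the vials.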